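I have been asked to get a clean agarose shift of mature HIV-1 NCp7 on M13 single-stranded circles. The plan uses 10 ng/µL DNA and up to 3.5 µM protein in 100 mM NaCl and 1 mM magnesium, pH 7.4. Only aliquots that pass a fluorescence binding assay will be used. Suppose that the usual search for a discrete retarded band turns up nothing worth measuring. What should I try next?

Dead protein is the obvious worry, but the fluorescence assay will already have excluded it.

What interests me more is that I am putting a bridging agent among long, flexible chains at a fairly high concentration. Bridges within one chain draw it into a smaller object, which can move faster despite being heavier and less charged. Those objects can then fuse, and they do so more often when crowded. Neither process need produce a tidy slow band.

My DNA amounts to about 30 µM nucleotides, so the top dose is roughly one protein per nine. That ratio is right for compaction, but the absolute concentration invites fusion. If I added more protein to force a shift, I would drive material towards the well and mistake that for the onset of binding.

The band I should be after lies ahead of free DNA, because near-saturating NCp7 compacts dilute circles individually in magnesium. Smears and well signal belong to the separate aggregation step. So I will dilute both partners tenfold, to 1 ng/µL DNA, and titrate through 300–375 nM protein for 30 minutes at 37 °C. I will keep the salt and magnesium, since lowering either promotes aggregation, and inspect the control for linear strands, which do too. Then I will run a 25 cm, 1% gel at 3 V/cm for 17–18 hours, stain it, and look below the free band.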